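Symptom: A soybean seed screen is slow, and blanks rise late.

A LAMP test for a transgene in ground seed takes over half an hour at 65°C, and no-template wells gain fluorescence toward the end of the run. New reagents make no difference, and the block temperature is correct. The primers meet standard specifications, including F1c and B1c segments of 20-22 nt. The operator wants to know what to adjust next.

Possible cause: Standard stems may be longer than this assay needs, and redesigning to the same specifications would overlook that.

Action: Shorten F1c and B1c simultaneously from their 5′ ends, holding the rest constant. Prepare pairs near 17, 15-16, 14 and 12 nt, spanning stem Tm values from about 57°C down to 40°C. Run each for 90 minutes with replicate positives and blanks, because the best length differs between primer sets. Score each pair's worst blank and retain the fastest in the cleanest group.

Verification: Improvement is not assured, so test about 20 negatives and dilutions in seed extract.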